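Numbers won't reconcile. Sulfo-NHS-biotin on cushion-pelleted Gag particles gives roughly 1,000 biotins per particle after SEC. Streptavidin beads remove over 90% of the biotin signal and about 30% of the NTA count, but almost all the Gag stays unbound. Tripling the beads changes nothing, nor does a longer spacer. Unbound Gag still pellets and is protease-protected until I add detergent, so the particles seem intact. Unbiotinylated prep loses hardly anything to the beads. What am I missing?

Your biotin is most likely on extracellular vesicles. Cushions also pellet vesicles and protein aggregates, which accompany VLPs through SEC. The 1,000 is an average: if 30% of the particles carry 90% of the label, they have up to about 3,000 each, while the rest have little. Sulfo-NHS-biotin cannot reach Gag through an intact membrane, and the envelope can label far less than vesicles from the same cells, probably because it offers fewer exposed amines. Your controls already argue against bead capacity, spacer length and nonspecific binding.

To confirm it, blot equivalent amounts of input, bound and unbound material with streptavidin and for Gag and CD63 or CD81, alongside an identically grown and processed mock-transfected prep. Similar biotinylated bands in the mock and bound fractions would point to host material, and roughly 3,000 biotins per mock particle would mean vesicles alone can explain your signal. Tetraspanins alone won't decide it, because VLPs carry them too.

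The fix depends on your goal:

- For clean VLPs, keep the unbound fraction, as you have effectively done a negative selection.
- For biotinylated VLPs, purify on a 6 to 18% iodixanol velocity gradient, then label with 0.5 to 1 mM fresh reagent in amine-free buffer at pH 8. Try a small aliquot first, since even pure VLPs may label poorly.
- If capture stays poor, insert DSPE-PEG-biotin into the purified particles, or co-express a membrane-anchored AviTag with BirA. Remove free label thoroughly.

From here on, score labelling by the fraction of Gag captured.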